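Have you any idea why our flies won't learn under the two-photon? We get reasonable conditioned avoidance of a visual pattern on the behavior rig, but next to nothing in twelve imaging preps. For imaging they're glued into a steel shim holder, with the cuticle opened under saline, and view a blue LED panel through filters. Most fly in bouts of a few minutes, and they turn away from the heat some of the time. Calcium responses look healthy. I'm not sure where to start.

I'd start with the heat. Flies that only sometimes turn away probably aren't being punished enough, and the steel and saline draw heat from the head and thorax. Aim at exposed cuticle below the shim, such as the abdomen, and raise the power until escape is prompt and reliable. A fine thermocouple on a dead mounted fly, with saline flowing, lets you match the behavior rig.

Broken flight is my next suspect, since it cuts training short. Check wing clearance, keep glue off the hinges, pause both heat and protocol during stops, and match minutes actually flown. Third, the filtered pattern may be too dim or partly hidden by the holder. Check stripe fixation and closed-loop gain, and move the pattern's distinguishing features into clear view. If avoidance and flight recover but memory doesn't, match the behavior rig's background and pattern elevation, allowing for head pitch in the holder, since learning can depend on where the pattern falls on the eye.

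To separate these, run intact flies in the shim holder on the behavior rig. If they learn, move to the microscope with scanning off, then add dissection and saline, then scanning. Screen each step for flight and avoidance with a few flies, but allow about 20 to judge memory, since twelve can miss a modest effect.

Before mounting more, see whether your best avoiders so far also scored best. If scanning proves to be the culprit, lower its power or image only before and after training.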